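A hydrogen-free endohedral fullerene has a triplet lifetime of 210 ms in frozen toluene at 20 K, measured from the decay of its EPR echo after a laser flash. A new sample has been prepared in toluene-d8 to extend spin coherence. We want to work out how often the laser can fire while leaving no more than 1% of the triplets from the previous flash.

Triplets disappear through parallel routes, so 1/τ = k_intrinsic + k_matrix. Here the total is only 4.8 s⁻¹. Deuterating the glass can reduce k_matrix even for a hydrogen-free solute, and removing slightly over 1 s⁻¹ lengthens τ by a third, to 280 ms.

Survival between flashes at rate f is r = exp[−1/(fτ)], which gives f ≤ 1/[τ ln(1/r)]. The limit therefore falls from about 1 Hz to 0.77 Hz.

That third rests on thin evidence. Record the slow echo decay over 1.5 s at 0.4 Hz, then recalculate f from the fitted lifetime.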